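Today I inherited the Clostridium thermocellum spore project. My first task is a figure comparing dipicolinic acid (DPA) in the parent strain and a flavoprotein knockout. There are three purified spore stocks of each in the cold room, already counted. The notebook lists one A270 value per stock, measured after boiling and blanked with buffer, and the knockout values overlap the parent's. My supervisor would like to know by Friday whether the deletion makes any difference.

First I need an unboiled reading from every stock. Spores lacking DPA can produce high A270 from other compounds, so that overlap could conceal an empty knockout. How often this happens outside Clostridium difficile is unknown.

I'll draw matched aliquots, hold them for sixty minutes at either 100°C or 37°C, pellet them, and plot both absorbances with their difference. Next I'll add terbium to samples of all the supernatants and quantify DPA fluorescence. Should the two methods diverge, Friday's answer follows terbium, assuming my spiked extracts show proper recovery.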